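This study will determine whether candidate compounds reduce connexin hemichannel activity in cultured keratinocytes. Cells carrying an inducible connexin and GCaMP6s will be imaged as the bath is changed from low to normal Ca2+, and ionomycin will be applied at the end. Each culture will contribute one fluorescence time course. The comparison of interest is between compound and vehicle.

Preincubate at 60 µM Ca2+, and accept a session only if its vehicle controls show both an early spike and a broad wave peaking about 2–3 minutes after the change to 2 mM. The wave, which may reflect intracellular amplification, dominates the integral. Reducing preincubation Ca2+ to 20 µM to open more channels can remove it and make inhibition much harder to detect.

Because support for these limits is narrow, the starting concentration will be confirmed beforehand by testing several levels for separation between vehicle and 100 µM flufenamic acid. Uninduced cultures will define background. Controls without a wave will prompt a review of starting Ca2+ and of final Ca2+, which must exceed roughly 0.5 mM.

The endpoint will be A = ∫ mean(F − F0) dt / peak ionomycin ΔF, where F0 is baseline fluorescence and integration runs from Ca2+ addition until just before ionomycin. The ionomycin peak must clearly exceed both earlier peaks. A will be interpreted as a possibly nonlinear index, and compounds that drive traces below baseline will be reassessed by dye uptake.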